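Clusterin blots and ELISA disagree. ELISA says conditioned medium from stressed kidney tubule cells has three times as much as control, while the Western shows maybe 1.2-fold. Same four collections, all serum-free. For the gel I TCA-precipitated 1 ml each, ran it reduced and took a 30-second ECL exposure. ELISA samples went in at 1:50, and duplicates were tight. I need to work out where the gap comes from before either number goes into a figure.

My best bet is that the Western is saturated. Clusterin that reads well at 1:50 is abundant, and a whole millilitre in one lane can overload the membrane or exhaust the ECL substrate, even at 30 seconds. That could easily flatten threefold to 1.2-fold.

Skip the TCA and run 20, 10, 5 and 2.5 µl of neat medium from one stressed and control pair. Take several exposures on a digital imager and quantify only where signal tracks loading. If the ELISA is right, 5 µl of stressed medium should fall between 10 and 20 µl of control. This also bypasses the second suspect, uneven TCA recovery, since pellets from serum-free medium are easily lost and hard to redissolve. If neat medium is too faint, concentrate it tenfold in a 10 kDa spin filter.

Alongside that, run the same pair in the ELISA at 1:25, 1:50, 1:100 and 1:200. Tight duplicates only show precision, and a reading near either end of the standard curve can distort the ratio. Corrected concentrations should agree within about 20%. If they drift, use the dilutions where they level off and check that spiked standard recovers at 80 to 120%.

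If both assays are linear and still disagree, they are probably seeing different forms. Secreted clusterin runs at about 75 to 80 kDa unreduced and splits into two chains of roughly 35 to 40 kDa on reduction, while damaged cells can release an uncleaved precursor near 60 kDa. The ELISA may count material outside the band you measured, so inspect the whole lane, compare reduced with unreduced samples, and try an antibody to the other chain. Choose an epitope away from the glycosylation sites, in case your current antibody misses a differently glycosylated pool. An LDH assay will show whether leakage is plausible.

For the figure, use the ELISA if it passes these checks, with a blot in the linear range as support. Normalise each collection to viable cell number or cell protein, since stress may have reduced the number of cells secreting.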